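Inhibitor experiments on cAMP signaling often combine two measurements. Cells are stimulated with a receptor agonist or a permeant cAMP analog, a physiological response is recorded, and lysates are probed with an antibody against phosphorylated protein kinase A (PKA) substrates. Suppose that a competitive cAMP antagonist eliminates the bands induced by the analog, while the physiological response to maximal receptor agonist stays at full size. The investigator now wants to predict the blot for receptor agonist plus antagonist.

The usual approach is to reason that an intact response implies intact bands, but this assumes that both readouts have the same reserve. A response may need only one small, saturated pool of PKA. The blot sums many pools and substrates, including those with no cAMP to spare.

Predict a partial loss of the receptor-evoked bands. The analog lanes show that the antagonist reaches PKA, so weakly driven pools should lose activity, while strongly driven pools may hold out.

To test this, choose agonist and analog doses that give similar phosphorylation, and run each with and without antagonist beside basal controls. Calculate inhibition as 1 − (increase over basal with antagonist)/(increase over basal without antagonist).

Then collect matched agonist concentration curves for cAMP, phosphorylation and function. The functional curve may move a few-fold to the right without losing height, which a saturating dose would conceal. These expectations rest on limited evidence from one cell type. If your curves show little functional reserve, the response may follow the blot closely.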